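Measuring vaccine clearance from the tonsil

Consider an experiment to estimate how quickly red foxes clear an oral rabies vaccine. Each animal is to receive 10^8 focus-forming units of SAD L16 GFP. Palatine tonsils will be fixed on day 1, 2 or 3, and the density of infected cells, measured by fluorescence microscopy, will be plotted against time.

The sampling window includes days 2 and 3, when the signal in this tissue appears to move from GFP toward viral nucleoprotein (N). Some cells stain for N with no detectable GFP, although the evidence is visual and their frequency is unmeasured. A falling green count could therefore exaggerate the speed of clearance.

Stain for N and image all days alongside uninfected tonsil at the same settings, using that control to fix thresholds. Locate candidates in the N channel, then mark each as GFP-positive or GFP-negative. Plot both densities by day, together with the fraction of N-positive cells lacking GFP. Add cell-type markers if that fraction is large or growing.

Why do the signals part? The cause is unknown. N may linger in inclusion bodies after soluble GFP is lost, or the cells may be dead remnants or phagocytes carrying antigen, in which case counting them all would make clearance look too slow.

Keep the GFP curve if N-only cells remain scarce. Otherwise, include those that are intact epithelial cells with inclusions, without assuming continued replication, and plot phagocytes and debris apart.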